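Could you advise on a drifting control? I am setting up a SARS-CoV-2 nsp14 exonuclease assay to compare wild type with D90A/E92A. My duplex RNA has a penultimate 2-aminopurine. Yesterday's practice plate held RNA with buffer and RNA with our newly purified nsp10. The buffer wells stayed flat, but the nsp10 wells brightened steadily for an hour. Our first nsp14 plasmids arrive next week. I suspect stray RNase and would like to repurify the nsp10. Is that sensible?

The usual approach is to blame contaminating RNase, which can mislead when wells contain D90A/E92A together with nsp10. That pair may retain activity, although labs disagree. Your wells contained no nsp14, however, and nsp10 is not a nuclease, so contamination is the right reading. Repurify the nsp10 with clean buffers and confirm that it tracks the RNA blank at your working concentration. Once you have the mutant, check its activity for yourself by assaying each separately purified subunit alone and then both together.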